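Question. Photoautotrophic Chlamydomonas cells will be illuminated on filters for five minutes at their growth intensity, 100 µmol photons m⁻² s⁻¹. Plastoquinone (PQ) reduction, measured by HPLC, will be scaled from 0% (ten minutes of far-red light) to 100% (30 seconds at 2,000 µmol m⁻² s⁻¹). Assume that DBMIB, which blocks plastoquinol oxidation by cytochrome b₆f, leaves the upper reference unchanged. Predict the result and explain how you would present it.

Model answer. One might doubt that the reference light is strong enough, but blocking the outflow of electrons adds nothing, which supports saturation of the pool that it reaches.

The weakness is that the calibration and the experiment run on different timescales. Saturating a fast compartment says nothing about how much can pass into a slow one connected to it. An assay that sums both can therefore go on rising after the first is full.

HPLC sums photoactive and stored PQ, and these probably exchange during minutes of illumination, although this has not been seen directly. The size of the effect has to be known from measurement: in Chlamydomonas, expect about half of total PQ to be reduced in the upper reference and as much as two-thirds in growth light. With the lower reference near one-fifth, the score could be about 160%, and a sound sample might be thrown away as impossible.

The 30-second value is thus not a ceiling, with or without DBMIB. I would lead with F, the reduced share of total PQ, found by dividing each extract's plastoquinol signal by its signal after 5 mM NaBH₄. I would list both references and the spectrum, intensity and duration of the light. Only then would I give 100 × (F − F_ox)/(F_red − F_ox), uncapped, explaining that it is an index and not a literal thylakoid percentage.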